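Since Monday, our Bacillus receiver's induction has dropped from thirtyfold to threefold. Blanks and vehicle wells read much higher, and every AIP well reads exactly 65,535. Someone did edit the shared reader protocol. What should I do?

Turn the detector gain back down. 65,535 is the largest value a 16-bit reading can hold, so your AIP wells are off scale. Higher gain would also lift the blanks and vehicle wells, which squeezes the apparent induction. Your receiver is probably fine.

Compare the protocol with the settings in a data export from before Monday, and restore those. Check gain first, including whether it was switched to automatic, then wavelengths, bandwidths, flashes or integration time, focal height and top versus bottom reading.

If you can't recover the old settings:

- Prepare a plate with medium blanks, vehicle and saturating AIP, grown to your usual endpoint.
- Adjust the gain until the brightest well reads about 40,000 to 50,000, then fix it there. For kinetic runs, set it using an already induced culture.
- Dilute a bright sample twofold and confirm that its blank-subtracted signal halves.
- Recalculate induction after subtracting blanks and normalising to OD. It should be back near thirtyfold.

If blanks remain high with the original settings, compare water, fresh medium and your current medium, and check that the plate type hasn't changed.

The clipped readings can't be rescued by rescaling, so repeat those runs. You can reread any plates you still have to confirm the diagnosis, though continued growth and reporter maturation will have shifted the values.

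Save your own copy of the corrected protocol, and tell the other users, since their data since Monday may be affected too.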